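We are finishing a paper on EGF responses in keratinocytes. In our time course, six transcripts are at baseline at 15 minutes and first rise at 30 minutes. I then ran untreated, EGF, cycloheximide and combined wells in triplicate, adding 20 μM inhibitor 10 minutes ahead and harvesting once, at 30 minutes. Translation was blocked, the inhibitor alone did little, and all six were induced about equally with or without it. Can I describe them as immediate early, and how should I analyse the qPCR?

Your harvest coincides with the first rise of these transcripts, which is when resistance to cycloheximide is most informative. A single harvest causes trouble when it falls well after onset. By 2 h, for example, RNA that was held back at first may have caught up, probably helped by stress kinase activity and the absence of feedback repressors. Your transcripts were still at baseline 15 minutes before collection, leaving essentially no earlier phase of induction in which suppression could hide. You can make the ordinary comparison with the samples you have.

1. Normalise to reference genes that are stable across the treatments, and convert the Ct differences to linear expression values.
2. Label the untreated value U, the EGF value S, the inhibitor-only value C and the combined value B. Confirm from your records that C and B both had 40 minutes of inhibitor.
3. Verify that S is significantly above U for each transcript, since a small denominator makes the next calculation unstable.
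4. Calculate the fraction of induction lost as 1 − (B − U)/(S − U), and report its uncertainty across replicates.
5. Repeat with 1 − (B − C)/(S − U), which treats the inhibitor's own effect as additive. The answers should be close because C is near U, but flag any call that changes.
6. Call each transcript immediate early if the loss is below the working cutoff of 20%. Negative values indicate superinduction and also qualify. Should one fall at 20–80%, call it probable second phase, reserving clear second phase for more than 80% with no inhibitor-only effect.

Provided the numbers bear out the equal induction you describe, write that all six are immediate early transcripts whose induction was resistant to cycloheximide at its onset. Put the EGF time course beside the inhibitor comparison so readers can see why you chose 30 minutes. You do not need another harvest.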